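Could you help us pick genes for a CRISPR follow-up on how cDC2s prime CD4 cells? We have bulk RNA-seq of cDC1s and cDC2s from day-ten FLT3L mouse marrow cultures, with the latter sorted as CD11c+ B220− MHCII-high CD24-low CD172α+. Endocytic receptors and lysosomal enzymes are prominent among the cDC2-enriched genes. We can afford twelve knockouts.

Taking the top twelve could spend your budget on genes from cells that barely prime. Your gate also admits DC-lineage precursors, sometimes half the sample or more, which take up antigen avidly and contribute macrophage-like transcripts. Rebuild the ranking before ordering guides.

1. Look for Csf1r and Cx3cr1 in your existing data as a warning sign. Zbtb46 offers no reassurance, because precursors express it too.
2. Most importantly, sort fresh cultures with CD115, CX3CR1 and CD83 added, working cold and using fluorescence-minus-one controls. Take CD115− CX3CR1− cDC2s as separate CD83− immature and CD83+ mature fractions, and keep the CD115+ CX3CR1+ precursors. Record their shares, which may vary between laboratories.
3. Verify function with cells sorted from an ovalbumin-pulsed portion, titrated against 25,000 naive OT-II cells. Check division and presenting-cell survival over three to five days.
4. Sequence all three fractions, or screen your candidates by qPCR.
5. Prioritise genes that remain enriched over cDC1s in the double-negative fractions. Set aside those expressed mainly by precursors.

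Use the same gates after editing, since a knockout that shifts subset proportions could mimic a priming defect.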